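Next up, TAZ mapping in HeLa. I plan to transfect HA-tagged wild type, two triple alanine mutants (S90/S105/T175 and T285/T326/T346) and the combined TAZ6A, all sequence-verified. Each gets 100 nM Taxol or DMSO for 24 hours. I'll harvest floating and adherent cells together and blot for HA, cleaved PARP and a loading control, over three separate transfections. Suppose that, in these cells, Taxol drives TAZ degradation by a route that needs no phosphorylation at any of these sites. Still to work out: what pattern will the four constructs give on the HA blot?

Let's start with what an HA blot assumes: the tag stays intact for as long as the protein does. That usually holds in healthy cells, but our Taxol-treated HeLa will include apoptotic ones, and caspases can cut the DVPD sequence within HA. We could therefore lose some signal without losing TAZ. Cleaved PARP will flag that possibility, and the effect could be appreciable at 24 hours. However, all four constructs share the tag, so it would deepen their loss without creating a difference between them.

We also rely on overexpressed TAZ behaving normally. Very high expression could saturate degradation and blunt the response, but it would have to differ substantially between constructs to mimic protection, and our DMSO lanes would show that.

Since the degradation route needs none of these six sites, we expect wild type, both triple mutants and TAZ6A all to lose HA signal with Taxol, by broadly similar proportions relative to their own DMSO controls. The mutants may show less mobility shift if those sites are phosphorylated incidentally, but none should be rescued. A TAZ antibody would help us put a number on the degradation independently of the tag.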